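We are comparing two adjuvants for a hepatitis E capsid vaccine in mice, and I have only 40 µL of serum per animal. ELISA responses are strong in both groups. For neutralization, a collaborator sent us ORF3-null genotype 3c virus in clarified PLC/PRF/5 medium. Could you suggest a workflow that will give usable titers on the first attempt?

The usual assay combines serum with virus as supplied, but here that could make both adjuvants look useless. PLC/PRF/5 cells shed quasi-enveloped particles efficiently even without ORF3, so the capsid your mice responded to is concealed. Save their sera until you have completed these steps.

1. Reserve some stock for mock treatment. Combine nine parts of the remainder with one part 10% (w/v) sodium deoxycholate, and hold it at 37°C for 2 hours.
2. Centrifuge in a 50 kDa polyethersulfone concentrator for 10 minutes at about 3,300 × g, collecting what stays above the filter.
3. Check that virus-free medium handled identically leaves your cells healthy, exchanging buffer if necessary.
4. Determine the infectious titer again, then challenge both preparations with plentiful positive and negative control sera. Look for a dose response that emerges with stripping.

Pilot roughly 100 focus-forming units per well and a 1-hour serum incubation at 37°C. Then compare groups by their reciprocal 50% titers from fourfold dilutions. This ranks anti-capsid responses, while protection needs separate evidence.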